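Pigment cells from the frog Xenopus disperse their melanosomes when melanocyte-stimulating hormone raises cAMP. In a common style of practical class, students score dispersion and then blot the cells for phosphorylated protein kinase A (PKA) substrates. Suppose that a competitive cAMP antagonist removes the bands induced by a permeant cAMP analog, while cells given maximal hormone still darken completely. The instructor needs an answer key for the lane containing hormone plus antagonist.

It is customary to reason that fully darkened cells must have fully phosphorylated substrates, but this assumes that both measurements have equal reserve. A cellular response can reach its ceiling with only part of the available PKA activity. A lysate also reports the activity that the response could do without.

The key should therefore predict an intermediate lane, weaker than hormone alone but stronger than basal. The analog lanes show that the antagonist reaches PKA, although they do not promise complete blockade of cAMP made by the cell.

To check the key, choose hormone and analog doses that give similar phosphorylation. Normalize each lane for loading, subtract basal signal, and calculate inhibition as 1 − (increase with antagonist)/(increase without antagonist). Then score dispersion across a full hormone dilution series, recording both the midpoint and the maximum. Competition can move this curve severalfold without lowering its plateau.

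These expectations rest on limited evidence from mammalian smooth muscle, so establish the size of the effect in melanophores before the class meets.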